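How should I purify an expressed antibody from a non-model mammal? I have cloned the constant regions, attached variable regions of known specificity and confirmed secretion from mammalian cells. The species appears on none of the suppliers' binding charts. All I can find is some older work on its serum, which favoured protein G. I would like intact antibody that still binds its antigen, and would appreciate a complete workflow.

Let your construct decide, because copying serum work can wrongly eliminate protein A. Serum may contain subclasses with differing preferences, and you have only one. Recombinant black flying fox IgG1 purifies on both resins even though flying fox serum IgG prefers protein G. Protein G also tends to need harsher elution, at pH 2.7 rather than 3.0.

1. Establish your subclass, and check whether each binding claim refers to it or to whole serum. If it is black flying fox IgG1, begin with protein A.
2. If your Fc is untested, align it with human IgG1 and compare the residues contacting proteins A and G at the CH2–CH3 junction. A mostly conserved footprint makes that resin worth trying, even with a few substitutions.
3. To try protein A, apply clarified supernatant below capacity. Conditions suitable for bat IgG1 are a 25 mM Tris, 25 mM NaCl, pH 7.4 wash and a 100 mM sodium acetate, 150 mM NaCl, pH 3.0 elution. Neutralise immediately and exchange into PBS.
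4. Run load, flow-through and eluate side by side. Judge by heavy chain, since cells can secrete excess free light chain. Change to protein G if a substantial amount of intact antibody failed to bind.
5. Look for reduced bands around 50 and 25 kDa, allowing for small species differences, and a size-exclusion peak matching human IgG1.
6. Test antigen binding using a secondary you have checked against your construct. A weaker signal than a human counterpart gives may reflect the different secondaries, and does not by itself show damage.

The direct evidence here is narrow, covering one bat subclass, and does not establish equal yield or capacity. For other species, even other bats, the alignment is only a prediction, so step 4 is your real test. If you later want total IgG from serum, follow the serum literature.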